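The splicing index is meant to separate a change in one exon from a change in its whole gene, by subtracting the second from the first. If IterPLIER estimates the gene and PLIER the exon, the gene's change is overstated, and ordinary shifts in expression appear as splicing.

A circular control plasmid is meant to correct yeast repair assays for DNA uptake. One containing telomere repeats may yield few colonies in cells short of Pif1 helicase, probably because it is poorly maintained, so repair looks too efficient. Both methods trust a benchmark that varies with the conditions.

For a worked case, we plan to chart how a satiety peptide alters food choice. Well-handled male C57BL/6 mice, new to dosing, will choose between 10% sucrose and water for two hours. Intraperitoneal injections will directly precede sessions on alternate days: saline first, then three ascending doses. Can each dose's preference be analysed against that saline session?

The benchmark within each score is total intake, and if a procedure enlarges it, the score drops regardless of treatment. Like the gene estimate or the control count, this total can be disturbed. An unfamiliar injection can increase water drinking, probably through stress, with little effect on sucrose. The saline score is therefore likely to be too low, which could conceal the peptide's suppression of preference.

That session is a poor baseline, and no change of algorithm will repair it. Record three or four uninjected sessions, then give saline on consecutive days, because the response can survive alternate-day injections. Start dosing when water intake after injection is back in its uninjected range. Use those final saline sessions as the baseline, retain a concurrent saline group, and analyse each volume before preference.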